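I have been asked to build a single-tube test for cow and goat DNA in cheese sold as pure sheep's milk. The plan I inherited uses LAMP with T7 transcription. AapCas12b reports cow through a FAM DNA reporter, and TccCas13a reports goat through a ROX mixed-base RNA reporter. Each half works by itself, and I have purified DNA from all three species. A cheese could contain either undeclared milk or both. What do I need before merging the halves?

I need to know whether cow DNA alone lights the goat channel. The plan assumes Cas12b cuts only DNA, but activated AapCas12b can cut RNA reporters too, including this one, while sparing poly(U). Water blanks would miss that because Cas12b stays inactive. Some labs combine these enzymes without trouble, so I have to check our mixture.

First, I will give the complete mix abundant cow DNA and watch ROX. I will also test each activated enzyme against each reporter at our working temperature, beside no-target reactions. For Cas12b, that means about 100 nM enzyme and guide, abundant target and 1 µM reporter in amplification buffer. If nothing crosses over, the inherited pair stays.

If ROX rises, goat moves to HheCas13a with poly(U), and cow uses AapCas12b with poly(T). Ordering BrCas12b would be pointless, since it also cuts RNA. HheCas13a sometimes gives no usable one-pot signal, so I must screen primers and guides and see it work before committing.

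TccCas13a could then serve only as an internal control, perhaps for mammalian DNA. That is acceptable because cow DNA itself proves a valid sample. A completely dark tube would be invalid. TccCas13a cuts poly(U) somewhat, so I would lower that reporter if it leaks.

I will start at 56 °C for one hour, with 80 nM of each complex, 4 µM DNA reporter and, where used, 1 µM poly(U) and 2 µM mixed-base reporter.

Finally, I will run no target, each target alone and every combination, subtract the no-target background, and divide by each channel's highest corrected signal. Abundant cow DNA must leave goat at baseline. A stray signal that needs activated Cas12b and survives omitting Cas13a means changing the reporter.

Evidence for three channels is thin, so I will rescreen after changing buffer, temperature or Cas12 enzyme. Crude cheese extracts and trace goat amid abundant cow need their own validation.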